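Read hastily, a dip in a mutant photosynthetic complex's absorption spectrum says that it has lost a built-in pigment. The normal sample may simply carry more loose carotenoid, in which case further gentle purification erases the difference. A spectrometer reports what is present, however casually it is attached.

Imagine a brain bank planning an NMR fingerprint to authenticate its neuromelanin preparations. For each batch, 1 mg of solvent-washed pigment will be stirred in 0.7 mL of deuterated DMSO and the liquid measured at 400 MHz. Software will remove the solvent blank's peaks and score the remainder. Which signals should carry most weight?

This score would also confuse presence with membership. The pellet stands where the photosynthetic complex did, and its clinging compounds are the spare carotenoid. Because only about a twentieth of the pigment dissolves, these traces can supply striking peaks. The software might then reject a cleaner batch for lacking a contaminant.

The weights must wait until the bank knows which first-extract signals are loose material. It should extract each reference pellet three or four times, stirring very slowly for 48 hours each time, and give every extract about 8,000 scans with water suppression. A diffusion measurement will flag molecules moving faster than the pigment's lipid. The aromatic peak at 7.2 ppm washes away and deserves no weight. The fingerprint should rest on lasting signals, such as those of the lipid dolichol at 1.6, 2.0 and 5.1 ppm.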